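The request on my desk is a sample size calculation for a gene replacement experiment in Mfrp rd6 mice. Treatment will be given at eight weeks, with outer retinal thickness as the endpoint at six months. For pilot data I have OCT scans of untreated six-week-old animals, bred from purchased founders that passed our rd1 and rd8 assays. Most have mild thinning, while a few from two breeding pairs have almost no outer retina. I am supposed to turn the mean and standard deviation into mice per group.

Those few nearly empty retinas cluster by parentage, and six weeks is far too early for rd6 alone to do that. I suspect a second recessive allele. Commercial rd6 mice can harbor Pde6b rd10, whose homozygotes have no detectable outer nuclear layer by that age. Our rd1 result cannot exclude it, because that assay reads exon 7 and rd10 is in exon 13.

Pooling these scans would inflate the variance and exaggerate the disease. I would also be budgeting for mice with virtually no photoreceptors left to rescue.

So the calculation waits while I amplify exon 13 from the founders and pilot animals and Sanger sequence c.1678C>T. Coding-strand C means wild-type, C with T means carrier, and T means homozygous. Dropping the thin animals would leave carrier parents producing more, so we must breed from rd6 homozygotes free of rd10, rd1 and rd8.

I will estimate the variance from their offspring, scanned at four and six weeks to catch anything untested. The rd10 precedent is a single colony, so if our outliers lack it, I will request genome sequencing of affected and unaffected relatives.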